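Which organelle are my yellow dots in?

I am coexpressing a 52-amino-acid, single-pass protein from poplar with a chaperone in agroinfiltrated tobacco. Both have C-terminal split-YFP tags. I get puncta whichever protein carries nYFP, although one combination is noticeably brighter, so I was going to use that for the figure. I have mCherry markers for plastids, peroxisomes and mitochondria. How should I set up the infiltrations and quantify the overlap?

Keep the dimmer combination in the experiment. It may label an organelle that the bright one never reaches. Your protein is roughly 6 kDa, whereas cYFP is about 9 and nYFP about 18. Either can interfere with sorting while still producing excellent fluorescence, so neither brightness nor tag weight identifies the faithful version.

1. Infiltrate each combination with each marker and compare them side by side. This matters most. Your markers share a color, so you need six mixes, along with negative and single-fluorophore controls.

2. Begin with each of the three strains at OD600 0.1 and view live tissue after three days. Then try lower and higher densities. Be wary of locations that appear only at high doses, though the threshold depends on the construct.

3. Analyze the combinations separately over three experiments. Calculate Pearson and thresholded Manders coefficients for about ten regions, and test significance by Costes randomization. Record movies to distinguish dots that travel with an organelle from those brushing past. A line profile showing YFP outside an internal marker suggests the outer membrane.

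4. Move the tag to the N-terminus, especially on the poplar protein, and repeat. Look for basic residues flanking its transmembrane segment, as these may control sorting. Bring in ER and Golgi markers for unexplained signal.

5. Express each protein by itself with an intact fluorescent tag. A site seen only with the partner suggests recruitment, but reassembled YFP is effectively irreversible and can trap complexes.

6. Show any conflicting patterns in your figure. Mutate the suspected targeting signal with the tag at the far end. If the same compartment disappears, that supports masking. Seek confirmation by immunolocalizing untagged protein.

The evidence for such missed compartments is narrow, and your versions may all agree. You need the comparison to find out.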